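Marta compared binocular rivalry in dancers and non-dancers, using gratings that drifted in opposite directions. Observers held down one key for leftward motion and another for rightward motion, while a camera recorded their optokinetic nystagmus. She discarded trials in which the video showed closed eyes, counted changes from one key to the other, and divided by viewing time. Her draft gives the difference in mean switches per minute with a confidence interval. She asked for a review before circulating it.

Marta's analysis can go ahead as written. With eye recordings in a rivalry experiment, the thing to check is where the counts came from. When software infers switches from nystagmus, it can add false events at a steady rate while missing a share of the real ones. Slow switchers then read too high, fast switchers read too low, and a group difference probably comes out too small.

Here, every counted switch is a change of key. The camera served only to exclude trials with closed eyes, so no nystagmus detector stands between the observers' reports and their rates. There are no detector errors to estimate, and scaling up the difference on that account would be unjustified.

She should keep one rate per observer, compare the groups with Welch's t test or a suitable alternative for skewed rates, and give the difference with its interval. As usual, her methods should say how mixed percepts were handled, how many trials each group lost, and that the outcome is the reported switch rate.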